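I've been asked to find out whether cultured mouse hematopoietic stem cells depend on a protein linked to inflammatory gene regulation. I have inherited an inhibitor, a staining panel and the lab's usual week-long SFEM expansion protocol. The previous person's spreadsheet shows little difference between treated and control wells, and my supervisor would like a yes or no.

Counts from these cultures reflect what the cells secrete as well as what I add. Albumin-containing SFEM drives differentiation and inflammatory cytokine output, which might supply the basal interferon-type signal I'm blocking. Extra inhibitor could therefore miss a real requirement. Before answering no, I'll repeat the treatment in polyvinyl alcohol medium, where those cytokines stay low, splitting each donor across both media. I'll compare absolute stem cell yields relative to each medium's vehicle. A loss confined to polyvinyl alcohol would show medium dependence, although I'd still need free-drug measurements to exclude albumin binding.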